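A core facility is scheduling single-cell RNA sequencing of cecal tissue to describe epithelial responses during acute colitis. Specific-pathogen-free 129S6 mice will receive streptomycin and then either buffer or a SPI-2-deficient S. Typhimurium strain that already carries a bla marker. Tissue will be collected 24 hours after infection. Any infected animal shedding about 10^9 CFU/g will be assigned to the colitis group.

**1. Does the shedding criterion ensure that inflamed tissue gets sequenced?**

No. With the microbiota that survives streptomycin, SPI-2 mutants can reach full density while causing almost no day-one inflammation, even though SPI-1 works. The libraries could describe a nearly uninflamed epithelium under the label of colitis.

**2. How should the animals be prepared instead?**

Verify that the strain grows on ampicillin. Give every mouse, including buffer controls, a single oral gavage of ampicillin sodium salt, 20 mg in 50 µL sterile water. Wait 24 hours, then administer 5 × 10^7 CFU or buffer by mouth. Both antibiotics thin the microbiota similarly, but ampicillin leaves a different community, in which early colitis develops more reliably. The trigger is unknown.

**3. What should be established before paying for libraries?**

A local pilot should show fecal lipocalin-2 rising from little or none before infection to well over 200 ng/g at harvest, with colitis visible in cecal sections. Support for the regimen comes from a single institution, so its effect in this facility needs checking.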